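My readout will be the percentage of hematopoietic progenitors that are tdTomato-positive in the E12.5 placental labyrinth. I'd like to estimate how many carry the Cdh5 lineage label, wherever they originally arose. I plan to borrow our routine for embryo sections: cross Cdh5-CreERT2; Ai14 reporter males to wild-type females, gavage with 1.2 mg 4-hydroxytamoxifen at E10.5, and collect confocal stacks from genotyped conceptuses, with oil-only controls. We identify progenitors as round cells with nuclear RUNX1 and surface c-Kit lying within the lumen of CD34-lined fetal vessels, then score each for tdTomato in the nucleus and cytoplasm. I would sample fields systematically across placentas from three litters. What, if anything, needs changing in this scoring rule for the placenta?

The first difference from embryo sections is that the labyrinth contains maternal as well as fetal blood. The mothers are wild type, so any maternal progenitor counted would be tdTomato-negative and would lower the percentage. However, maternal blood runs through trophoblast-lined spaces, and requiring a CD34-lined fetal lumen already excludes it.

The placenta also contains other cells that could confuse identification, including c-Kit-positive trophoblast and labelled endothelium. Neither should meet the combined requirements of round shape, nuclear RUNX1, surface c-Kit and luminal position. None of these criteria depends on tdTomato, so labelled and unlabelled progenitors enter the denominator on the same terms.

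Next, labyrinth capillaries are narrow, and an unlabelled progenitor may press against brightly labelled endothelium. Oil-only controls would not reveal the resulting spillover, because their endothelium is largely unlabelled. This would matter if a red rim were enough to score a cell positive. However, Ai14 tdTomato fills the nucleus as well as the cytoplasm, and the rule asks for signal in both. Confocal stacks can distinguish a RUNX1-marked nucleus several micrometres across from the thin vessel wall beside it. Autofluorescence from blood cells is a separate issue, which the oil-only controls do cover, along with recombination without tamoxifen.

Finally, a luminal cell may have arrived from the yolk sac or embryo, and an E10.5 pulse will label only some of the cells expressing Cdh5 around that time. These facts would limit a claim about placental origin or total endothelial contribution, but the stated quantity is simply the fraction carrying the label, wherever the cells arose. Genotyping excludes conceptuses that cannot be labelled, and systematic sampling across three litters guards against choosing bright fields.

Nothing in the scoring rule needs changing, and it can be applied to the placenta as planned.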